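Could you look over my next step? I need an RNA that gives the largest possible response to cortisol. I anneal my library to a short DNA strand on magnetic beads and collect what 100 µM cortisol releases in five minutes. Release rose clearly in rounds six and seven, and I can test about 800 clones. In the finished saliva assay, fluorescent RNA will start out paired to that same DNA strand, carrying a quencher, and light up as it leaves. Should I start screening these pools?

Yes, go ahead. Your procedure, Capture-SELEX, can miss excellent regulators of gene expression because RNAs that hide their docking sequence never stay on the beads. For that purpose I would add a column selection and search its late pools for rare switches. Your assay, however, requires pairing with the very strand you selected on, so an RNA that cannot dock would be useless to you. Stop selecting now and test about 100 clones each from rounds five and seven. Rank them by fluorescence gain, then check dose response and specificity against related steroids.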